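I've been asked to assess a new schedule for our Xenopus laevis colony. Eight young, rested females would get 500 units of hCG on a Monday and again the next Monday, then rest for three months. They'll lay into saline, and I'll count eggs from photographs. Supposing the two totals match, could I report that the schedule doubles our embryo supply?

I would be counting one thing and promising another. A repeat harvest can match the first in number while containing fewer usable items, and a tally cannot reveal that. My photographs show eggs, whereas the lab needs eggs that cleave, so "double" would probably be too generous and people would plan experiments we couldn't supply.

Matching totals are what I should expect from rested females induced a week apart. For cleavage, I should assume about two-thirds of the first proportion, which makes roughly 1.7 times the embryos overall. Nobody knows why it would fall, and the evidence is weaker than for egg number. I'll therefore fertilise about 200 eggs per clutch at both sessions, adding rested females with the same sperm to expose a bad day. After several cycles, I'll divide mean second-session cleavage by mean first-session cleavage and forecast from that.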